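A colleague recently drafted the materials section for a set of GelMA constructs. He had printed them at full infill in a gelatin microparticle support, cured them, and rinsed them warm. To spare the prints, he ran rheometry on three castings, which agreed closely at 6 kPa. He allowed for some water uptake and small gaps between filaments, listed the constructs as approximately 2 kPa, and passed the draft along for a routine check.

The stated modulus is probably several times too high. The calculation assumes essentially solid filaments, but full infill specifies only the nozzle's route. Support particles probably become mixed into the gel itself and melt out during rinsing. GelMA made this way can be over sixteen times softer than its cast counterpart, an effect that can exceed those of supplier or degree of functionalization. I recommend the following revisions.

Most importantly, withdraw the 2 kPa figure. Dividing 6 kPa by 15–20 gives 300–400 Pa, and the constructs could be softer. Use that only as an order-of-magnitude guide. The divisor rests on little evidence and should not be presumed to hold for every ink or bath. The pore explanation is also an inference, and dilution or incomplete curing may contribute.

Then give up some prints for testing. Remove the support, cut 8 mm punches, and measure them beside castings of the same ink. Use sandpaper-faced parallel plates, 37 °C, 1% strain and 0.1 rad/s for both groups.

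Repeat this over about three independent printing sessions, keeping a record of extrusion pressure. Close agreement among the castings says little about the prints, which tend to vary more.

As a supporting check, hold samples in the actual culture medium for a day at 37 °C, weigh them, freeze-dry them, and divide wet mass by dry mass. Phosphate-buffered saline can give misleadingly high values, particularly for prints. About double the cast swelling is compatible with severe softening, but concentration-squared scaling would turn that into only a fourfold loss and should not be used.

Report the measured printed modulus as a bulk property, and use the measured ratio for future planning until the lot, supplier or bath changes. If cells are added, measure again during culture, since strong growth can soften constructs markedly within a week.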